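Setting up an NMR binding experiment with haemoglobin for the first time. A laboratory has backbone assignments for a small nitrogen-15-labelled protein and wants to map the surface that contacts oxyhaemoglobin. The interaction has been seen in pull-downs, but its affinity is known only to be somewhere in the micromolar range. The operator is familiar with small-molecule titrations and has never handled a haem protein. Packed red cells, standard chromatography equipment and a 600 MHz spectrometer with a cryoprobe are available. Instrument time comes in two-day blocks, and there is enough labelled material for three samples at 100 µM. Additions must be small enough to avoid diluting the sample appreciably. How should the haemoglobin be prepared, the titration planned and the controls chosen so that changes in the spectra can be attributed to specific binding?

I'd titrate by HSQC, expecting broadening more than shifts, since haemoglobin is 64 kDa.

Wash the cells in saline, lyse in cold water, spin and gel filter. Dialyse both proteins together against 20 mM phosphate, 50 mM NaCl, pH 7, with fresh 1 mM β-mercaptoethanol. Without reductant, millimolar oxyhaemoglobin can lose binding overnight even when cold, probably through side-chain oxidation. If your protein needs disulphides, omit it and concentrate just before use. Concentrate haemoglobin to 8 mM haem and match the D2O.

At 25 °C, record 0, 25, 50, 100, 200 and 400 µM haem, adding about 5% volume overall. Map shifts and intensity losses beyond the general decline, looking for a contiguous patch.

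Use sample two for matched buffer additions, then carbonmonoxyhaemoglobin, which resists oxidation. Use the third for competition, where excess unlabelled protein should restore signals, unlike viscosity broadening. Confirm the patch later by mutation.

Methaemoglobin is paramagnetic, so prepare haemoglobin fresh and check 630 nm before and afterwards. This misses side-chain damage, so retest negatives with new stock.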